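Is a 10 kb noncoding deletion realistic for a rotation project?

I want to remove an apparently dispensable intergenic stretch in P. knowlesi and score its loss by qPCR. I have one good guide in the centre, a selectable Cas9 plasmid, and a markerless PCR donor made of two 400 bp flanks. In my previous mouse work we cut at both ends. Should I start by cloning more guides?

Extend your flanks to at least 800 bp first. With each 5 kb from the cut, that should raise edited survivors from very roughly 15% to about half. Mouse experience misleads here, probably because Plasmodium lacks canonical end joining, so cut parasites mostly repair from the donor or die. Allow two to three weeks for recovery, then genotype 8-12 clones. Evidence is limited, and deletions that slow growth will probably be rarer, so first check the recovered culture by qPCR for loss of the region against a reference locus.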